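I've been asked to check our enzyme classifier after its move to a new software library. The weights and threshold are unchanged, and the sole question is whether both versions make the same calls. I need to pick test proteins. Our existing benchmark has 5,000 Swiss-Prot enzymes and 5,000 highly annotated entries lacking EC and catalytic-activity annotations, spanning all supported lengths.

That second group is defined by missing information, and such groups tend to harbour unrecorded positives. Some of these proteins may well be enzymes. If I were measuring accuracy, correct calls on them would inflate the false-positive rate.

For that to mislead me, though, I would have to be judging predictions against labels. I'm judging one version's output against the other's. A hidden enzyme is the same sequence in both runs, and relabelling it could neither create nor remove a disagreement.

I'll use the benchmark as it stands, run both versions on all 10,000 sequences, compare the probabilities protein by protein, and investigate any changed call or any difference beyond numerical rounding.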